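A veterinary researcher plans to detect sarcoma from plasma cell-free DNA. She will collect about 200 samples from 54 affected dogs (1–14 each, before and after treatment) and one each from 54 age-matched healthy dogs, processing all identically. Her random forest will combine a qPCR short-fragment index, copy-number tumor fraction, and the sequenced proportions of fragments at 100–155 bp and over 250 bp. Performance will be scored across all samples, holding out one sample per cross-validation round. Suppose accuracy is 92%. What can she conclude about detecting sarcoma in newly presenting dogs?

The dataset contains about 254 samples but only 108 dogs. Affected dogs average 3.7 samples each, so holding out one cancer sample usually leaves others from the same animal in training, sometimes thirteen. A healthy dog never has that advantage. A random forest can exploit persistent individual fragment profiles or tumor fractions, earning credit for recognizing the dog. Four features that vary with treatment limit such memorization, but the opportunity exists for at least three quarters of the cancer samples, so appreciable inflation is plausible.

Repeated sampling also shifts the baseline. Calling everything sarcoma already scores 200/254, or 79%. An accuracy of 92% means about 20 errors against that rule's 54. If all 20 fell among healthy dogs, specificity would be only 63%, and the imbalance encourages errors in that direction.

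Finally, at most 54 samples represent first presentation, so roughly three quarters are follow-ups. Cell-free DNA clears within minutes to hours and therefore reflects current conditions. Surgery or chemotherapy can release DNA that marks treatment, while successful tumor removal can eliminate the signal. These effects could move accuracy either way, and they potentially involve most of the positive class.

She therefore cannot claim 92% accuracy in newly presenting dogs. The result suggests a signal, but is probably optimistic, by an amount only reanalysis can establish. She should hold out all of each dog's samples together, keep tuning within the training folds, and score one pretreatment sample per affected dog against the controls, reporting sensitivity and specificity separately. Diagnostic use would then require an independent cohort including dogs with benign masses and other illnesses.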